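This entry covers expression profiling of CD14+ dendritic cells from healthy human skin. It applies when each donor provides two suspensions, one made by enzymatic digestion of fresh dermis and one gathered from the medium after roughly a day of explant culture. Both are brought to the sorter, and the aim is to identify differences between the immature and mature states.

Only one suspension required cells to migrate, which selects CD1c+ dendritic cells and leaves CD14+CD1c− macrophages behind.

1. Stain both suspensions for CD1c, because removing autofluorescent events does not remove these macrophages.
2. **Sort CD14+CD1c+ cells from each.** Otherwise, a change in subset composition will be read as maturation.
3. Never put CD1c in the dump channel, because that discards the migrating population.
4. Digest the cultured explant and verify that CD14+CD1c− cells stayed there, with few reaching the medium. Findings elsewhere are inconsistent, so local confirmation matters.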